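A behavioural scientist would naturally assume that a mouse with a lower sucrose preference enjoys sugar less. But preference is sucrose drunk divided by total fluid drunk. An unfamiliar injection, even of saline, can increase water drinking, probably through stress, so the score falls while sucrose intake barely moves. Any ratio can mislead like this when the procedure reaches its denominator.

**Exercise.**

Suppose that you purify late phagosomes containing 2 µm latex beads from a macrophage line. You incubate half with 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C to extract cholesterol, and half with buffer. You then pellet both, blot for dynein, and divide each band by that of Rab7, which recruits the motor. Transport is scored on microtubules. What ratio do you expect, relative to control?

**Solution.** The divisor sits in the membrane being treated, and a divisor that shrinks makes a steady quantity seem to grow. Dynein corresponds to sucrose, and Rab7 to total fluid, although this denominator falls. Mice can be habituated, but extraction is the purpose here, so the reference must be replaced.

One might expect motor and recruiter to leave together. In fact, this treatment can remove about half the Rab7 and flotillin while dynein stays bound. Expect a ratio near 1/0.5 = 2, with no motor gained. Transport can fall as well, with the retained dynein becoming less clustered.

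Results differ between laboratories, so check your preparation. Match samples by optical density at 600 nm against a bead standard curve, and report dynein and Rab7 separately, within the blot's linear range. Then trace dynein staining around at least 20 phagosomes per condition, blind. An unchanged mean with a smaller standard deviation along each trace suggests dispersal.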